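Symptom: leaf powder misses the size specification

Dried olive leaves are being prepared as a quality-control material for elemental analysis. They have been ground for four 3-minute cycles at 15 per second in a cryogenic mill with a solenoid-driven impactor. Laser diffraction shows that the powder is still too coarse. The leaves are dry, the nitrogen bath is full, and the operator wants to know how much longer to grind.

Lower the rate before extending the run. In this type of mill, size can stall at high rates despite added cycles, while a moderate rate may give roughly half the diameter. Grind fresh, equal loads at 8, 10 and 12 per second with the timing unchanged, and compare their surface-weighted mean diameters with your present result. Take the finest setting, then lengthen the cycles only while size keeps dropping. Support for this remedy is slim and comes from root, so confirm the ranking with a second set of leaf loads.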